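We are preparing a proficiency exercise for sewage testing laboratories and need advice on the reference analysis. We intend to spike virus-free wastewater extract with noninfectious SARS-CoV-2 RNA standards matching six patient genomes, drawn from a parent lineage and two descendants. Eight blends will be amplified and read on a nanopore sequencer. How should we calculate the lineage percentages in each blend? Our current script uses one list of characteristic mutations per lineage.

Each read comes from a particular genome, which need not match the root of its lineage. A fit with one root barcode per lineage misdivides abundance among relatives even at good depth, and it can return a descendant while omitting a common parent. If, as seems likely, the error comes from genomes departing from their root and sharing a neighbor's mutations, additional reads merely measure the same mismatch more precisely.

Use WEPP, which fits individual genomes, called haplotypes. For nanopore laboratory blends, expect about a third of the abundance error you would get from Freyja's barcodes.

The essential input is a complete, current mutation-annotated tree with lineage labels. Verify that it includes the parent and both descendants, since an absent lineage will be missed. Simply substituting haplotypes for barcodes does not guarantee an improvement, so run the whole procedure. The defaults are one workable setup:

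1. Mask bases with Phred quality below 20. The additional masking of alleles under 0.5% is for Illumina reads and does not apply to yours.
2. Place the reads on the tree by parsimony, and greedily choose up to 300 haplotypes.
3. Add no more than 50 neighbors for each, giving about 5,000 candidates.
4. Find nonnegative proportions, totaling one, that minimize the depth-weighted sum of absolute differences between observed and predicted allele frequencies. An allele's predicted frequency is the combined proportion of the candidates carrying it.
5. Starting with the rarest, merge haplotypes below 0.5% into their nearest candidate, and refit.
6. Add up to 500 neighbors within two mutations of each survivor. Repeat the fitting, merging and expansion until the set is stable or ten rounds have passed.
7. Only then add up the proportions within each lineage.

Use these sums as the reference analysis for all eight blends, and list them beside the proportions you pipetted.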